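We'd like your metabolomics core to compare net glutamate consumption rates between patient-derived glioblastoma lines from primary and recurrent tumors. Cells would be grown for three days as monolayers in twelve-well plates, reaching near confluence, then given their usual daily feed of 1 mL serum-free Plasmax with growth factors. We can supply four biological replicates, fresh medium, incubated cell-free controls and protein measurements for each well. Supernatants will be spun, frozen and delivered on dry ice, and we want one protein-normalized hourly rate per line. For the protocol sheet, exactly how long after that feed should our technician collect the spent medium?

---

A single endpoint gives an hourly rate only if glutamate changes roughly steadily until collection, so I first need to know how much is available. Plasmax contains about 100 µM glutamate, which means only about 100 nmol per well. A nearly confluent well might hold 0.1 mg of protein. If a line took up 200 nmol per mg per hour, an illustrative figure I can't exclude for cells with astrocytic transporters, its supply would last around five hours, though findings on such fast depletion vary from lab to lab.

That makes the convenient 24 hour collection risky. Two lines with quite different uptake could both exhaust the glutamate, and my calculated rates would then be the same starting amount divided by different protein contents. A difference in cell size or density could pass for an effect of recurrence. Daily feeding doesn't reassure me, since cells can stay healthy by making glutamate from glutamine. Some glioblastoma lines also export glutamate in exchange for cystine, so net flux could even change direction during the day.

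Evaporation and spontaneous medium changes are covered by the incubated blanks, and spinning and freezing should limit changes after collection. But neither the blanks nor four replicates can reveal when consumption slowed. Simply choosing one hour could fail too, because slow lines might show no measurable change.

I therefore can't justify an exact time from these details. I'm confident the pool is small, but unsure how quickly these lines drain it. On the sheet I would write "collection time to be fixed by pilot", and sample separate wells of every line at 0.5, 1, 2, 4, 8 and 24 hours under the planned conditions. The technician should then use the latest common time at which all lines still change approximately linearly and none has lost more than about a quarter of its glutamate.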